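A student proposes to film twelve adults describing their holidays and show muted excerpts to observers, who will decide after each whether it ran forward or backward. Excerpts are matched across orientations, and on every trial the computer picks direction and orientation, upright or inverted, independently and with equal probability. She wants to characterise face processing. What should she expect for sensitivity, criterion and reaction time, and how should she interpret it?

Model answer: Two properties make each stimulus seem usual or unusual, and the more salient one is irrelevant and unpredictable. Although it carries no information about the correct response, observers may associate its usual state with the usual answer. Repeated changes in it may also disrupt their work.

Here orientation is the salient property. The sizes can't be deduced, but for talking faces she should expect d′ to be about 0.4 to 0.5 higher upright, a "forward" bias for upright faces with a nearly neutral criterion for inverted ones, and slightly slower inverted responses. Attributing all three to face processing would go too far.

Random interleaving can itself yield the last two, probably because orientation enters the response and switching takes time. She should instead present one block per orientation, separated by a break, with half the observers in each order and equal numbers of both directions randomized within blocks. The sensitivity advantage should remain, while the other differences should largely vanish, although small ones can't be excluded. If she keeps her original design, she can report the sensitivity effect, but needs a blocked control before interpreting the other two.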